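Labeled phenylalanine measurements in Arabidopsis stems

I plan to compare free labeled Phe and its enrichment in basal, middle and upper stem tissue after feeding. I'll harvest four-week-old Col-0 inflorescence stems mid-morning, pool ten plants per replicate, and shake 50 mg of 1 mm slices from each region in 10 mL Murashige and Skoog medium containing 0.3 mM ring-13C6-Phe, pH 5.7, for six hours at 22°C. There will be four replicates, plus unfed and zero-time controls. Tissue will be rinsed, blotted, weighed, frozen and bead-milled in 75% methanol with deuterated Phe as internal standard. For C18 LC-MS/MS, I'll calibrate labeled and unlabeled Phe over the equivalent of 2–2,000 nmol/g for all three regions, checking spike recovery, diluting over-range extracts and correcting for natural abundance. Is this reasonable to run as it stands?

We start with 3 micromoles of labeled Phe in each vessel, or 60,000 nmol per gram of tissue. Lignifying stems consume Phe quickly, so could the supply run out? Even at a rough, generous consumption of 1,000 nmol per gram per hour, we would use only a tenth in six hours. Thin slices shaken in that much medium should also have reasonable access to both label and oxygen.

Once inside, Phe can remain free, enter protein, or pass through phenylalanine ammonia-lyase into lignin and soluble phenolics. Those drains will differ along the stem, so a small labeled pool could reflect either slow uptake or rapid use. That would complicate a flux claim, but we are measuring the free pool and its enrichment. Reversible transamination leaves the ring intact, so any label returning to Phe still carries its six extra mass units.

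At harvest, some medium could travel with the slices. As a rough estimate, one microlitre on 50 mg would add 6 nmol per gram. Rinsing and blotting reduce this, and the zero-time controls estimate the surface residue. They capture deeper cell wall penetration less well, but our stated quantity is tissue Phe, and active uptake at pH 5.7 should favour accumulation within cells.

Freezing and methanol then arrest metabolism, leaving protein-bound and wall-bound label in the pellet, where we want it. Deuterated Phe corrects for subsequent losses and regional differences in ion suppression. The common five-deuterium standard sits one mass unit below our tracer, but its isotope spillover would show in the unfed controls and falls under natural abundance correction. Endogenous Phe is roughly tens of nmol per gram, comfortably within calibration, and dilution covers fed samples that overshoot.

I would go ahead as planned. I am fairly confident that depletion, carryover and calibration pose little risk to this comparison of free labeled Phe and enrichment in slices fed for six hours.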